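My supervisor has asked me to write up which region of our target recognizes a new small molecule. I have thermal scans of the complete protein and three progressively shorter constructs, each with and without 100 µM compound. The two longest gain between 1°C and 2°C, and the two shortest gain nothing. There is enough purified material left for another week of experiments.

Most people would find the deletion where the effect stops and put the site there. But that deletion might merely remove a sticky surface, in which case a detergent's effect could stop at the same place. More repeats would not distinguish the explanations.

My first plate should carry all four constructs at about 7.5 µM, each with solvent alone, compound, an established ligand or 100 µM CHAPS, at equal DMSO. I will compare shifts from solvent across the series. Should detergent and compound track together, melting leaves the location open. I cannot predict this baseline, since published experience is uneven and detergents sometimes reduce melting temperatures. I have to see its direction and magnitude for myself.

The remaining protein goes toward independent evidence. I want a surface plasmon resonance titration that flattens out, then calorimetry to check stoichiometry. I will name a region only if binding saturates at a credible ratio and fits the deletion series. Failing that, I will write that no specific site was demonstrated at these concentrations, although very weak binding remains possible.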